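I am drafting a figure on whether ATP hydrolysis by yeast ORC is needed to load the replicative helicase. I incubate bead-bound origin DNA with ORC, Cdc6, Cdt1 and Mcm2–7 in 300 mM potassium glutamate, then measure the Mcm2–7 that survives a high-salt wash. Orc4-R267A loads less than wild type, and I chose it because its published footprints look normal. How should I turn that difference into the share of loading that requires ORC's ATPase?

That difference cannot give you the share, because the mutant may simply put less ORC on DNA. Its normal footprints come from mild conditions. In stringent gel shifts, ATP raises wild-type binding about sevenfold and does nothing for R267A.

First, measure origin binding with ORC alone in your loading buffer, below saturation. Give each complex ATP, ATPγS or no nucleotide, treating the last mixture with apyrase before ORC goes in. Include an Orc1 Walker A mutant and a probe with a disrupted ORC site. Quantify the single-ORC band as shifted/(shifted + free), relative to wild type with ATP on the same gel. Wild type with ATPγS is your reference for suppressed hydrolysis and should bind about normally. If R267A falls short of it, your loading comparison is confounded by weak binding.

Next, titrate ORC in loading reactions across 250–350 mM potassium glutamate. Expect the mutant to fare worst at high salt. Good loading would not prove normal binding, since crowded DNA on beads may compensate.

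Do not use ATPγS to isolate ORC's role in the full reaction, because it also inhibits hydrolysis by Cdc6 and Mcm2–7.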